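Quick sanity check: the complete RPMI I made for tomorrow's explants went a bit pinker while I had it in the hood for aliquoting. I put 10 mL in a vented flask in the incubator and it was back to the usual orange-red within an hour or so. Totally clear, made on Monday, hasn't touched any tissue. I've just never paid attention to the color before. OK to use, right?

Yes, it's fine to use. RPMI is buffered with bicarbonate, so it loses CO2 while it's open in the hood, the pH rises a little, and the phenol red turns pinker. In the incubator it takes CO2 back up and the pH returns to normal. Your flask going back to orange-red within an hour is just what healthy medium should do, and a brief shift like that won't have harmed it.

There's no need to remake it or adjust the pH. For tomorrow, a few small habits will give the explants a comfortable start:

- Keep the stock and aliquots tightly capped at 4°C and out of the light overnight. They may still look pink in the morning, because the fridge won't replace the lost CO2.
- Put the volume you need in the incubator about an hour before the tissue arrives, in a vented flask as you did today. Larger volumes take longer, so lay the flask flat or split the medium between two. A water bath will warm it, but won't bring the pH back down.
- Choose tubes that your aliquots nearly fill, since a small volume under a lot of air turns pink faster.
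- If the dissection takes a while, bring out one plate at a time, because shallow wells lose CO2 much faster than a bottle does. Tissue waiting to be cut can sit in cold PBS or HEPES-buffered medium, both of which hold their pH in room air.

Once the explants are in culture, expect the color to drift the other way, toward orange or yellow, as the tissue produces acid. That makes it a handy guide to feeding, and wells that go yellow overnight usually just need more medium or an earlier change.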